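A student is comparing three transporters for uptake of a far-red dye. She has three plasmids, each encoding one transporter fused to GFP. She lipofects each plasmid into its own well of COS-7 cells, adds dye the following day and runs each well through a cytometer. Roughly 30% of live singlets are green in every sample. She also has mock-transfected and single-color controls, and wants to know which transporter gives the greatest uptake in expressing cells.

**1. When does one fluorescent marker fail to identify the cells of interest?**

It fails when each cell must express several separately encoded, co-transfected components. Delivery does not ensure expression, and with three premixed plasmids only around half of expressing cells may show all three. Each plasmid then needs a distinct reporter, with a gate on every one.

**2. Does this student need three reporter colors?**

No. She uses three plasmids, but each goes into a different well. Any given cell has only one construct to express, and GFP is fused to the very protein being tested. There is no partial set to exclude, so she should apply no co-expression correction to the 30%.

**3. How should she analyze the samples?**

She should compensate, select live singlets and set the GFP threshold on mock-transfected cells. For each well, she takes the median dye signal of green cells and subtracts that of dye-treated mock cells. Comparing transporters at similar GFP intensity allows for differences in abundance, and independent transfections provide the uncertainty.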